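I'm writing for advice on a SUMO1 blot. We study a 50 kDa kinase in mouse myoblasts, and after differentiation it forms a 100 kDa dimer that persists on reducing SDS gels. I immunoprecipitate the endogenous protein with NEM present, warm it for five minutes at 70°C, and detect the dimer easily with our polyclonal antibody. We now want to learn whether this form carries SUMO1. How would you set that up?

The usual approach is to keep the dimer intact and probe its band, but that can give a weak or falsely negative answer. Structure that outlasts SDS may shield SUMO1 while leaving your polyclonal's epitopes accessible. The evidence is narrow, so compare intact and dissociated material directly.

Divide your washed beads evenly and keep your 70°C preparation as the baseline. Drive the remainder into monomers with a long incubation in 2× SDS sample buffer, made from 125 mM Tris-HCl at pH 6.8, 200 mM DTT, 4% SDS, 20% glycerol and bromophenol blue. Explore 95°C for 5, 15, 30 and 60 minutes, expecting to optimize. Your polyclonal should show the 50 kDa band building as the 100 kDa band empties. Stop once conversion is almost complete.

Now probe adjacent baseline and converted lanes for kinase and SUMO1. A shared band emerging at 65–70 kDa, removable by SUMO protease, points to modified subunits from the dimer. Should the baseline already contain much modified monomer, purify the dimer first. An empty lane is interpretable only with proven conversion and a working SUMO1-positive control.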